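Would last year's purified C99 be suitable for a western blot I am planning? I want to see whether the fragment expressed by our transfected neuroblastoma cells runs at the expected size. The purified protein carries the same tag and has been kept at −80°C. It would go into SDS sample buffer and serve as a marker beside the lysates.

On a denaturing gel, band position depends mainly on polypeptide size, regardless of how well the protein performs as a substrate. Fresh C99 matters for γ-secretase saturation curves, where frozen stocks are said to give erratic low-substrate readings in an AlphaScreen assay. Your aliquot only marks a position, and you will calculate no cleavage rate from it.

Thaw it, denature it as you do the lysates and load a small amount next to your usual ladder. Go ahead with last year's tube and compare the band positions directly.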